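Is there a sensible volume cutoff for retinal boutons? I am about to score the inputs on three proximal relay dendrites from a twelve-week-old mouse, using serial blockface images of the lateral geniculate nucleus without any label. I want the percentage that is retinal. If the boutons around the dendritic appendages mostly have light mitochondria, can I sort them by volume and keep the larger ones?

**Best answer:** Your images come from heavy metal staining that shows terminals regardless of their source, so a list of light boutons collects whatever looks light. In adult mouse geniculate, that includes some F2 boutons, which are terminals of interneuron dendrites. They probably do resemble retinal boutons, though staining and subjective scoring could also account for the similar mitochondria. The two classes overlap in volume, so no cutoff divides them cleanly, and keeping only large boutons would cost you many small pale ones.

Use their connections to sort them:

1. Flag all boutons with pale or ambiguous mitochondria, at any size.
2. Scroll through each in consecutive sections. If it makes a synapse and also receives one, mark it F2 regardless of shade. This is the step that matters most. Don't depend on flat vesicles or symmetric contacts, which your images may not resolve.
3. Be strict about what counts as a synapse, since retinal boutons often have adhesion junctions. You need parallel membranes plus vesicles docked on the transmitting side, seen in at least two neighboring sections.
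4. If a bouton is clipped by the volume boundary and you find no input, list it as unresolved.

Look especially carefully at triads, where a retinal terminal contacts your dendrite and an F2 bouton, which in turn contacts that dendrite.

Labs don't all get the same result on this, so run a check on your dataset. Choose a set of unclipped boutons on dendrites with triads and work out the retinal percentage from pale mitochondria only. Ask someone else to independently reclassify those that receive synapses as non-retinal, then recalculate. Should the gap matter to your conclusion, the next thing to try is tracing the surviving candidates back and rejecting those that stem from interneuron dendrites.

Skip the cutoff, take out the boutons that receive synapses, and publish the remaining pale ones as putatively retinal.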